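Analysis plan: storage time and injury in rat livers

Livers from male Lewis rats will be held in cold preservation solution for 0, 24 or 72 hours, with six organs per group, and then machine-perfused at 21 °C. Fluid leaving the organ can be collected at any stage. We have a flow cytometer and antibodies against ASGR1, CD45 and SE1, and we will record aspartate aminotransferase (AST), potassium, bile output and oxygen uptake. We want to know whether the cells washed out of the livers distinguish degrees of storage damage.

The primary endpoint will be the hepatocyte share in perfusate accumulated over the whole recirculation period. The first effluent might be expected to carry everything loosened in storage, but severely injured livers give up their intact hepatocytes later. Their initial share can be roughly eightfold below that of moderately injured livers, which would reverse our ranking.

Each liver will be handled as follows.

1. Divert the first 100 ml and keep it separate.
2. Recirculate about 400 ml for three hours. Use the same duration and pressure limits for every organ, because shedding changes as perfusion proceeds.
3. Mix and collect the recirculated perfusate before any fresh flush. This is the grading sample. A final flush separates groups less clearly and will not replace it.
4. Within one hour, concentrate the cells at 200 g and stain them.
5. Gate whole nucleated cells. Count those positive for ASGR1 and negative for both CD45 and SE1 as presumed hepatocytes.
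6. Calculate the share as 100 × hepatocytes / all nucleated cells.
7. Report absolute counts beside each share, since leukocyte and total cell release fall with injury and shrink the denominator.

We will check that the share rises with AST and falls with bile output and oxygen uptake. Any first effluent with few hepatocytes but high AST and potassium will be flagged as possible severe injury. If the perfusion protocol changes, we will pilot the initial, recirculated and final fractions in fresh, moderately injured and severely injured livers, and adopt a fraction that orders all three correctly.

Conclusions will concern groups, with every liver plotted to show the spread. Evidence for this measure is limited to rats and has not been tied to transplant outcomes, so we will set no viability cutoff for individual organs.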